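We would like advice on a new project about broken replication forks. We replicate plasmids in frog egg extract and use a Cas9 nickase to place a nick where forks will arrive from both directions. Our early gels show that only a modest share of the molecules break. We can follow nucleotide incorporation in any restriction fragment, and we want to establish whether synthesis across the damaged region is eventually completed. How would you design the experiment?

Most people would first add more Cas9 targets. That raises collapse, but a five-target array can hold synthesis at the no-repair level, probably because Cas9 stays bound. Intermediate numbers and wider spacing are untested.

If any nick will serve, change the substrate. Alternate six tet operators with five same-strand Nb.BsmI sites, repeating every 23 bp. Nick in vitro and gel-purify the circles. Bind Tet repressor for an hour and include it in the extract, where it hinders resealing but lets forks pass. Expect nearly complete collapse. Leave it out for your no-collapse control.

If you need Cas9, keep one target, include a nuclease-dead control and allow about six replicates.

Either way, obtain collapse from early undigested samples as f = 2L/(L + C), where L is linear and C is circular monomer. At two hours, extract with phenol–chloroform and digest. Normalize the nick-spanning fragment, including slightly shortened forms, to a control fragment and the no-collapse reaction. Claim completion only for signal above 1 − f/2, adjusted for replication efficiency.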